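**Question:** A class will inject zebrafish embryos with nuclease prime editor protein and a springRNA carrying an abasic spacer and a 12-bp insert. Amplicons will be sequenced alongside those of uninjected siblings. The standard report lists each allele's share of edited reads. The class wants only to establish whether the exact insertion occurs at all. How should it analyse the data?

**Model answer:** Sequencing error is an obvious worry, but it will not plausibly create twelve specified bases.

The report uses a divisor that the reagent affects, and a smaller divisor enlarges any share. In these embryos, the spacer reduces scaffold read-through without detectably increasing exact alleles, so their share can overstate its usefulness. That would matter in a contest with homology-arm pegRNAs, which give several times more exact short insertions.

Here, however, the question is presence, and no change of divisor turns zero reads into some. The class should use the standard report, look up the exact allele, and answer yes if it appears in injected embryos and not in their siblings.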